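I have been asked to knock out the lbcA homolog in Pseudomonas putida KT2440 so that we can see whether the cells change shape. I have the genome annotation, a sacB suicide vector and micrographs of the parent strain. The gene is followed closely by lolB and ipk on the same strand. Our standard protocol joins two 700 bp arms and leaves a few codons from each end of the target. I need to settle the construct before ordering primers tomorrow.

The neighbors decide this design, because lolB and ipk are essential. Preserving the frame would protect translational coupling, but I could still remove an internal promoter or destabilize the message. Sucrose would then give me only wild type.

In P. aeruginosa, this locus resists in-frame deletion but accepts a gentamicin cassette, only in the operon's direction. That outweighs our habit of making unmarked alleles. The evidence is thin, though. Rescue by the cassette's promoter is untested, and transfer to P. putida is my inference.

I will replace the coding region with aacC1 pointing toward lolB, with its own promoter and no terminator. The lolB ribosome-binding site and start codon stay, including any overlap. I will counterselect on sucrose plus gentamicin, then confirm by PCR that both the vector and intact lbcA are gone, since single crossovers are also resistant. The cassette stays permanently, because the strain may need its promoter.

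Finally, I will compare lolB and ipk transcripts with the parent's. These neighbors affect the envelope too, so I will attribute a shape change to lbcA only if lbcA alone, supplied in trans, reverses it.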